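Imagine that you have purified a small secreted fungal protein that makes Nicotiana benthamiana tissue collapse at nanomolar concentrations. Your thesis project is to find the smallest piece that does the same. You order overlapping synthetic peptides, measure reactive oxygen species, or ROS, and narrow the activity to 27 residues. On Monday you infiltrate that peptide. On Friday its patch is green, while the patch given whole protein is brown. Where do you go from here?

You will be tempted to cross those residues off. But you have only shown that they fail as a free peptide at one dose. Attached to a carrier, the very same residues may kill. Stability or conformation might explain this, though neither is established, and the evidence is confined to one protein family. So test your core both ways.

Have E. coli make it behind a His tag and maltose-binding protein, MBP. Also make a version with four native flanking residues per side, and a ladder of truncations. Purify on nickel and keep MBP attached.

Titrate the whole protein from about 1 nM to 1.5 µM, then apply all fusions at one molarity well above the half-maximal dose, perhaps 1 µM. Every leaf gets identically purified MBP and the full-length fusion. Read the leaves on days two through five, in three independent experiments.

When may you cross a segment off at that dose? Only when its fusion, intact by mass, keeps looking like MBP while a longer fusion kills. Use your peptides to map ROS and your fusions to map death.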